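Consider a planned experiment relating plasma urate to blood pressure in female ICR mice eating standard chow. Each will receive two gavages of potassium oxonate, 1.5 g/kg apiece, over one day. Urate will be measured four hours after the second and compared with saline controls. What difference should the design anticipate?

Urate accumulated equals urate produced minus urate removed. Inhibiting uricase therefore shows up only if a surplus remains at sampling. Here none is detectable, probably because inhibition is partial, though an earlier peak is possible.

Inosine, a urate precursor, increases the production term. Adding 1.5 g/kg to each dose gives approximately 120 µM, the lower edge of human normal.

Laboratories' results differ, and week-long oral oxonate alone elevates serum urate in Kunming mice, alongside kidney damage. So test your regimen against saline, and add inosine if it falls short.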